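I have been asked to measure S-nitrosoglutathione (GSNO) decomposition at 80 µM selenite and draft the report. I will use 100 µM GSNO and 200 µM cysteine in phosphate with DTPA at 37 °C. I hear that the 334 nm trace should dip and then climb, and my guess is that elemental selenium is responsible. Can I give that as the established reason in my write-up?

My trace will combine two signals, one from disappearing GSNO and one from accumulating secondary products that absorb over roughly 250–600 nm. I can state as fact that those products cause the climb. Which products they are is unknown, so I cannot present elemental selenium as the cause. A rising GSNO-free blank would show that cysteine and selenite make absorbing material, but would not identify it.

Whatever they are, they will make a late reading understate decomposition, even with A500 subtracted. I need a starting spectrum of GSNO, then selenite, then cysteine, with scans at 30-second intervals for 30 minutes. I will run controls without selenite and without GSNO, leaving the latter unsubtracted because GSNO may alter what forms.

From A334 − A500, I will calculate (start − minimum)/start. Using 0.5–3 µM selenite would give a readable extent, but not the extent at my assigned dose. So I will report the 80 µM value as a lower bound with its time, and attribute the climb to unidentified secondary products.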